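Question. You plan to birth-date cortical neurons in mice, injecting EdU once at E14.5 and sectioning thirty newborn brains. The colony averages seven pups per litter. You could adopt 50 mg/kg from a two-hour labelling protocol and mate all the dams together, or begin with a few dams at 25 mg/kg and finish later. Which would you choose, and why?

Model answer. The first option stretches an exposure tolerated for hours over several days. Injury accumulates, and can remove the living material on which a measurement depends. Similarly, a dose of bacterial growth broth tolerated by one mammalian cell line can harm another, and the damage passes for toxicity of the bacteria's secretions.

Here the embryos must last until birth. If some die, seven per litter is an overestimate, and the shortfall may be blamed on poor breeding.

I would choose the second option. In rats, one injection above about 25 mg/kg can shrink litters, probably through damage during later divisions, whereas 10 to 25 mg/kg labels clearly with little loss. In mice this is only a suspicion, so I would compare the first live births with colony records and inspect the labelling. Given small litters and strong signal, I would move towards 10 mg/kg before adding dams.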